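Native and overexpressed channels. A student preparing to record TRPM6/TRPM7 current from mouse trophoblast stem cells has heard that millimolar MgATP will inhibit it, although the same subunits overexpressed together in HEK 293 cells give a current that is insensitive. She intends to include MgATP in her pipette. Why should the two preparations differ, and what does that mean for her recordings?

Most people first blame overexpression. It is a possible cause, but not an established one, because species and cell type also differ, and solutions may too.

What is clear is that native TRPM6 protects partly, raising the IC50 from 1.5 mM to about 3.2 mM. The protection might be incomplete because the cells mix heteromers with TRPM7 homomers. Alternatively, free Mg2+, which rises with added MgATP, might contribute inhibition of its own. A nucleotide-free control with matched free Mg2+ shows how much that ion does alone. Recording both preparations side by side in identical solutions would settle whether the channels really differ.

The student can plan without knowing the cause. Assuming complete block at saturation, the fraction remaining is 1 / (1 + ([MgATP]/3.2)^1.8), or about 30% at 5 mM, in a Cs-glutamate solution containing 2.7 mM EDTA. She should interleave 0 and 5 mM calculated MgATP in that solution and read current at +80 mV after 400 seconds. If about 30% remains, she can use the curve, and otherwise she should titrate and fit her own.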